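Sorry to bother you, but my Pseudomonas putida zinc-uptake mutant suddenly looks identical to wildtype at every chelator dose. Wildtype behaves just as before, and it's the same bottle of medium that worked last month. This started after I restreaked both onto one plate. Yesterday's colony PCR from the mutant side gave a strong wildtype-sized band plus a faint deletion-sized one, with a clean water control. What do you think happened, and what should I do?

Your mutant has most likely picked up wildtype from the shared plate. The two bands suggest a mixed population, and the clean water control argues against contaminated PCR reagents. Even a little wildtype will take over under chelation and hide the phenotype. The faint deletion band is encouraging, because it means the mutant is probably still there.

Go back to the mutant's frozen stock and streak for single colonies on its own plate. Test about eight well-separated colonies with your flanking primers, alongside wildtype, water and verified mutant DNA if you have it. Also run a reaction with a primer inside the deleted region, which detects minor wildtype contamination more sensitively. You want colonies that give only the deletion band and no internal product. Restreak one or two, confirm them again, and freeze fresh stocks.

If the frozen stock is also mixed, or you don't have one, streak from the oldest mutant material available and screen a few dozen colonies. Use LB without chelator, supplemented with about 25 µM zinc sulfate so that the mutant isn't disadvantaged, and include small colonies in your picks. If both bands persist through two rounds of single-colony purification and you made the deletion by allelic exchange, check for the vector's resistance marker. An unresolved integrant carries both alleles and can resolve to wildtype, in which case you would need to repeat the counterselection.

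Before repeating the full series, test two confirmed clones against wildtype with no chelator, a dose that separated them last month, and that dose plus zinc. Your current bottle of medium is fine for this. Set aside the mutant data collected since the shared restreak, and check any stocks frozen from that plate. From now on, give each strain its own well-dried plate, since P. putida is motile and spreads readily through surface moisture.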